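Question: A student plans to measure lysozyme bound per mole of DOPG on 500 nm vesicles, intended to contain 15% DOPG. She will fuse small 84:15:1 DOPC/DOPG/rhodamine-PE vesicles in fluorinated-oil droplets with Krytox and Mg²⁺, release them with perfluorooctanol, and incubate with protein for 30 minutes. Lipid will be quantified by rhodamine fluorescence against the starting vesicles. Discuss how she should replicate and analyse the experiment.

Model answer: The analysis assumes that ingredients emerge from a separation in the proportions in which they entered. If some escape more easily, every replicate carries a similar bias, and averaging cannot reveal it. Soil scientists meet this when rinsing salt from a mineral fraction: organic carbon leaves too, so even closely agreeing samples understate the carbon originally there.

Here the separation is recovery from oil, and the dye is among the things depleted. In this formulation DOPC and rhodamine-PE are retained only about a third as well as DOPG, probably because they partition into the oil. Fluorescence would therefore underestimate DOPG about threefold, inflating lysozyme per DOPG by the same factor. The membranes would also hold roughly 35% DOPG and be more negative than intended.

Before replicating, she should analyse a pilot and its starting mix by LC-MS with internal standards. Each lipid's final-to-initial signal ratio, normalised to DOPG's, gives its relative retention. She should divide target fractions by these retentions and rescale to 100%. The estimate, near 5.5% DOPG, is unproven, so she should bracket it with 4%, 6% and 9%. She can then replicate the best recipe in independent batches, verifying each composition and calculating binding from directly quantified DOPG.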